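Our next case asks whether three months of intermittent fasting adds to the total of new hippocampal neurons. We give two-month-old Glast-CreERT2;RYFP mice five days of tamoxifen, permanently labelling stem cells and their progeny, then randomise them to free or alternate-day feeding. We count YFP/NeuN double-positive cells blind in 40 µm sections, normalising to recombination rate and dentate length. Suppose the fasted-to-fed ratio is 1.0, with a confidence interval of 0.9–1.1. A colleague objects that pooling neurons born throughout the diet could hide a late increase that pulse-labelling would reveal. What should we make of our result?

Let's put rough numbers on the objection. Our count accumulates labelled neurons that were born and survived over about twelve weeks. Suppose a late window normally supplies a quarter of them. A 20% increase in that window raises the total by 5%, which fits inside our interval. A 40% increase reaches our upper limit, and a doubling gives 1.25, well outside it. So we could miss a modest late rise, or a larger one offset by earlier losses, but in either case few neurons have been added overall.

Next we check timing. New cells take roughly two to four weeks to become reliably NeuN-positive, so the last births are underrepresented. That still leaves about two months of production in view, ample for a sustained effect to accumulate. Our label is inherited permanently, so it doesn't dilute out along the way.

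We should conclude that three months of alternate-day feeding produced no detectable increase in the total of new neurons, with gains above about 10% unlikely. Pulse-labelling with a suitable chase would tell us about a particular late cohort, which is a separate question. We don't need it for our conclusion about the total to stand.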